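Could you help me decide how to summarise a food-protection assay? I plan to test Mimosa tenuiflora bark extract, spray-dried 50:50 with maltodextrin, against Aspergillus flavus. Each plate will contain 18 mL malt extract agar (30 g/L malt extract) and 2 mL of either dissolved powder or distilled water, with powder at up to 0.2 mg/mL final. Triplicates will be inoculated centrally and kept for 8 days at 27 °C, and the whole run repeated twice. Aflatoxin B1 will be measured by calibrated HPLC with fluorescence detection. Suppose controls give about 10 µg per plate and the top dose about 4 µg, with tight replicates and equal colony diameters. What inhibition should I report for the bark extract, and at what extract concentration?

Spray-dried powder is extract plus carrier, so at 50:50 your top dose supplies 0.1 mg/mL each of bark extract and maltodextrin. The fungus can digest maltodextrin, and carbon supply influences aflatoxin production, but you are adding only 2 mg to a plate already holding 540 mg of malt extract, mostly similar carbohydrate. That extra 0.4% or so could not plausibly explain a fall from 10 to 4 µg, so water is a suitable control.

Report about 60% inhibition of aflatoxin B1 production per plate at 0.1 mg/mL bark extract (0.2 mg/mL powder), after 8 days at 27 °C, with no change in colony diameter. Give the variation between runs alongside it.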